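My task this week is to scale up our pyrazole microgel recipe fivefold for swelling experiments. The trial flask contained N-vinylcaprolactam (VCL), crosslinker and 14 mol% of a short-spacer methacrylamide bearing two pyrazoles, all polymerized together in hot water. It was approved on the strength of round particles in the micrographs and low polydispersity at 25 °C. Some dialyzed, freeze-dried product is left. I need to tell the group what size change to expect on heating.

Nothing in that approval tells me that VCL got in. I would like to assume that the quicker methacrylamide forms a core and VCL wraps around it, but pyrazoles this close to the backbone can leave VCL out altogether. High loading and two pyrazoles both increase the risk, and nearly pure comonomer spheres would pass both checks.

The leftover powder can settle it. I will weigh out m grams for proton NMR in deuterated chloroform with benzyl benzoate. Comonomer moles, n, equal the moles of standard times the pyrazole-to-standard ratio of per-proton integrals, using peaks that do not overlap. Leaving crosslinker aside, v = (m − nM)/139.2 gives VCL moles, where M is the comonomer's molar mass. If n/(n + v) approaches one and sizes match at 20 and 50 °C, this recipe is not worth enlarging.

I would then request a long-spacer methacrylate. Failing that, I will inject our monomer roughly three minutes after initiation, expect some remaining enrichment, and recheck composition and shape. For now, my forecast is little or no shrinkage.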